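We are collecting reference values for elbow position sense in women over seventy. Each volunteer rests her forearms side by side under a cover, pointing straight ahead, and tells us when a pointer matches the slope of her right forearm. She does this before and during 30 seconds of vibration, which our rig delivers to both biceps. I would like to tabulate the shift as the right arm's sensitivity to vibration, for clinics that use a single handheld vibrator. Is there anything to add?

Your volunteers' left arms are being vibrated while parallel to their right arms. The brain appears to compare aligned arms, so pointing to one does not isolate it. Expect an extension illusion about 2–3°, or a fifth, smaller than a single vibrator would produce.

Collect the reference values with the left vibrator off. If both must run, rotate the left forearm outward about 90° at the same elevation, which largely removes its influence. These sizes rest on limited evidence from young men, so check them in your volunteers by comparing left vibration on and off in both postures.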